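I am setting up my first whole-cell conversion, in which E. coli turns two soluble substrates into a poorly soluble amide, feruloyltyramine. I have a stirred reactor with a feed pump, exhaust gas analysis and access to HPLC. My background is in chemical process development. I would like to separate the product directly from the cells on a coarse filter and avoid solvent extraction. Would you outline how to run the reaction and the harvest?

The main decision is to let the product come out of solution spontaneously. Your process training will suggest seeding, but here an early charge of pure or crude solid can lower supersaturation while making the broth harder to filter. It will not spare the cells their initial respiratory slump or give you more product.

After enzyme expression in defined salts medium, hold pH 7 and 22–28 °C. For an OD600 of 50–75, feed ferulic acid at about 5 mM/h and tyramine at 5.5 mM/h. Expect dissolved product to reach 1.4–2 mM before settling near 0.2 mM, and expect CO2 output to halve temporarily. If it stays low and substrate builds up, use a slower feed when this happens early, or harvest when it happens late.

Pull the fresh broth through a 16–40 µm frit, rinse the cake with 2% HCl and dry it. Avoid storing broth beyond two days, even cold.

Seeding has been explored only sparsely. Revisit it only if this procedure fails, and require better filtration and recovery than an unseeded control gives.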